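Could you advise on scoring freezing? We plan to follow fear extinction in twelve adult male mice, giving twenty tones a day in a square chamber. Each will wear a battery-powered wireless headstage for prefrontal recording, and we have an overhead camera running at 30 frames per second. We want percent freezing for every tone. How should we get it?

Before choosing a method, consider that you will be reading stillness in an animal that has something to carry. A burden can encourage rest, and where rest looks like the response, the score stops telling you which occurred.

Here the burden is the headstage. Counting rest as fear could hide extinction, while dropping doubtful bouts would discard real freezing. Even adult males can prop a wireless device on the floor or wall, nose down or head tilted, probably because of its weight. Freezing can then be unscorable, by eye as well as by software. The evidence is thin, and no safe weight is known.

So pilot first. Film habituated, unconditioned mice for a full session with and without the device, adding a side camera. If it causes propping or extra immobility, lighten or support it and repeat. Calibrate a motion threshold only once posture is normal. If ambiguity stays common, measure freezing in a separate, device-free cohort and align your recordings to the tones.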